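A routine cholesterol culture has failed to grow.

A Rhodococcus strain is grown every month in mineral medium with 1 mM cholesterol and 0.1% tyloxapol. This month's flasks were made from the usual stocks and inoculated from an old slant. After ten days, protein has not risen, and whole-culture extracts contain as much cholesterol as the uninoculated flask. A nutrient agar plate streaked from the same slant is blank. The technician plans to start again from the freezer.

The likely cause is a dead inoculum, and returning to the frozen stock is the right remedy.

Steroid delivery becomes a suspect when a live strain fails on a steroid that it has been offered in only one unproven way. Such a pair needs testing with no carrier, with methyl-β-cyclodextrin and with tyloxapol before it is scored negative. Here, however, this same strain regularly grows on this same steroid in this same recipe, so the delivery is known to work. The blank plate points to the slant.

Streak the frozen stock, check that it is pure, and raise a fresh preculture. Inoculate the usual medium, keeping the tyloxapol at 0.1%. Include an inoculated flask without cholesterol and an uninoculated flask with it. After the normal incubation, confirm that protein exceeds that in the first control and that cholesterol has fallen relative to the second.

Discard the slant, and log the failed run as invalid because its inoculum was not viable. There is no need to try other carriers.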